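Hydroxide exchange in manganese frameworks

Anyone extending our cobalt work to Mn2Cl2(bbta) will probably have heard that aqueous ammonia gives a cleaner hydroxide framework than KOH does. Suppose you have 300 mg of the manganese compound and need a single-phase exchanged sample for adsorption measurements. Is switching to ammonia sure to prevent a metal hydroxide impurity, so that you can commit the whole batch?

No, but it is the first thing to try. In Co2Cl2(bbta), KOH exchange can leave significant Co(OH)2, and ammonia largely avoids it. That comparison rests on limited powder diffraction, and results differ between labs. Whether it carries over to manganese is unsettled, so assume that either base could leave a second phase and test a small amount first.

1. Wash and desolvate the precursor, and record its powder pattern. This provides a baseline and reduces leftover metal, one possible source of the impurity.
2. Set aside two 25 mg portions. Keep the rest in reserve, and use degassed liquids under nitrogen, because manganese(II) oxidizes readily in base.
3. Soak one portion in 25 mL of 1 M aqueous ammonia for 24 hours at room temperature. Filter and repeat twice with fresh solution. This keeps the large excess used for cobalt. Ammonia may help through its low hydroxide concentration or by keeping stray metal dissolved, and manganese binds ammonia more weakly than cobalt does.
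4. Treat the other portion with aqueous KOH on the same schedule, so that you can compare the bases in your own hands.
5. Soak both in water for three days, changing it daily until it is no longer basic. Filter, rinse with methanol, and dry identically under vacuum. Start at room temperature, since the cobalt drying conditions of 160 °C for 12 hours may not suit this product.
6. Search both powder patterns for manganese hydroxide and oxides, with fluorescence suppressed. This is the deciding step, because framework peaks and chloride loss can both accompany an impurity.
7. Analyze both solids for chlorine to establish that exchange is complete.

Look for an intact framework with no extra reflections and negligible chlorine. Convert the reserve in 100 mg portions only by a route that meets all three conditions, choosing ammonia if both do.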